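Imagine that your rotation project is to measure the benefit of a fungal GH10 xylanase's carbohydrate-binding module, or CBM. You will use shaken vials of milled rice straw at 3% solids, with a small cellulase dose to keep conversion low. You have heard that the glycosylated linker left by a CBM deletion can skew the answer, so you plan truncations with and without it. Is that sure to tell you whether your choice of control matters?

Yes, within the precision of your assay, because you will be comparing those controls directly. Remember what happens on straw. The form that keeps its linker can take about four times the bare domain's dose to double glucose release, while the whole enzyme beats them both. Nonspecific sticking is the leading explanation, though the linker could instead just get in the way. The result is not uniform across labs, which is why you check it in your own vials.

So make the three proteins in one host, measure where they melt, and work well below that. Titrate them by moles, in replicate, and find the doses that reach several matched glucose yields. Now divide the linker form's dose by the bare domain's. If that exceeds one by more than your error, you have the penalty.

What I can't promise is that either control isolates the CBM itself. Bare dose over whole-enzyme dose gives you the benefit of module and linker together. Go ahead with both truncations, and report both whenever they disagree.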